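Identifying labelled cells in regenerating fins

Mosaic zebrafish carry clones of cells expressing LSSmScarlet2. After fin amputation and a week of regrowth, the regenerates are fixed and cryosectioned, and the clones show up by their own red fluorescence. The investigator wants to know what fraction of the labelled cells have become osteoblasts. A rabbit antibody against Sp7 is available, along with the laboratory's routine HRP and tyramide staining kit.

Design this stain without the hydrogen peroxide block that usually opens an HRP protocol. Even 0.3% for 15 minutes at room temperature can extinguish LSSmScarlet2 and related large Stokes shift red proteins, however well they resist acid or denaturants. Complete quenching leaves no clones to score, while partial quenching favours strong expressers.

Use a far-red conjugated secondary, which needs no peroxide. Start with three 5-minute PBS washes, block for an hour in 5% normal serum with 0.3% Triton X-100, apply the primary, wash, and apply the secondary.

If Sp7 needs amplification, pilot tyramide without the peroxide block. A section given tyramide but no HRP conjugate shows whether endogenous peroxidase interferes. Keep development short, since the buffer contains about 0.0015–0.003% peroxide and no safe dose is established. If blocking proves necessary, photograph the clones first and register those images to the stained ones.

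The exact loss in fixed tissue is uncertain, so image the same cells before and after the whole protocol at identical settings, alongside a buffer-only section. Divide background-subtracted intensity afterwards by that before, and confirm that dim cells remain countable.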